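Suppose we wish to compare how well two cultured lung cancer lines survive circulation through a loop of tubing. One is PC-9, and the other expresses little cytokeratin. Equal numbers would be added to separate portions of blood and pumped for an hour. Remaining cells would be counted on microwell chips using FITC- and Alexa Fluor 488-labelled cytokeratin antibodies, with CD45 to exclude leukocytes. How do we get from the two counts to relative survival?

Each count equals cells added × survival × detection. Therefore, survival ratio = count ratio ÷ detection ratio.

In spiked blood on these chips, directly labelled antibodies detect most PC-9 cells but only about a tenth of low-cytokeratin lung cells. Equal survival would thus resemble a severalfold difference.

Stain both lines with unlabelled cytokeratin antibodies followed by a fluorescent secondary that cannot bind your CD45 antibody. This raises the low line's detection to around 50–75%. Measure each line's detection in unpumped spiked blood, and divide the pumped count ratio by that detection ratio.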